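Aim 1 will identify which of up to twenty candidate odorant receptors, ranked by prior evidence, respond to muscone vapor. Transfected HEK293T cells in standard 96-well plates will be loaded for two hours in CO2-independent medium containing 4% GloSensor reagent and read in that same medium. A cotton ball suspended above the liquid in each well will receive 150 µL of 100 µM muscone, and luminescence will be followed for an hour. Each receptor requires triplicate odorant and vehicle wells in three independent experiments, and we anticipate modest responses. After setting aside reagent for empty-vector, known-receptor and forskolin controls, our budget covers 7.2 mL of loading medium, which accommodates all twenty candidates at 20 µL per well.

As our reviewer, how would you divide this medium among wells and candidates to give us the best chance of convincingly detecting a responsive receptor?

Each candidate needs eighteen wells, so 7.2 mL supports twenty candidates at 20 µL, ten at 40 µL or five at 80 µL. The choice turns on whether the smallest volume can reveal a modest response.

There is a real argument for keeping the liquid shallow. The medium is the layer that muscone must dissolve in and cross, so a smaller volume should reach an effective concentration sooner. Filling the wells generously would sacrifice candidates and could weaken the early response.

However, that same medium must keep the cells covered, buffered and supplied with substrate for three hours. A standard well has a floor of about 0.32 square centimeters, so 20 µL averages only 0.6 mm deep. The meniscus draws much of that to the wall, leaving the central cells under a very thin film. Losing just 3 µL would raise osmolarity by nearly a fifth. Stressed or partly exposed cells are likely to vary in both cAMP and light output, and a modest response could disappear in that scatter.

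The wet cotton should humidify the well during the reading, but it does nothing for the preceding two hours and does not correct the meniscus. Nor would the positive controls settle the matter, since forskolin or a strong receptor can give an obvious signal under conditions that conceal a weak one. Vehicle wells account for average drift and solvent effects, but cannot remove variation between wells. For the same reason, I would not save medium by cutting replicates.

The cotton also sits in the light path of a top-reading instrument, where differences in size or position would add noise. Clear-bottomed plates read from below would avoid this, and I would use them.

Because the candidates are ranked, dropping the lower half should cost less than half the chance of including a true receptor, whereas marginal wells put every candidate at risk. I am fairly confident that this trade favors more volume, though less sure of the exact optimum. I recommend testing the top ten candidates at 40 µL per well, retaining triplicate odorant and vehicle wells in all three experiments, and reporting the other ten as untested.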